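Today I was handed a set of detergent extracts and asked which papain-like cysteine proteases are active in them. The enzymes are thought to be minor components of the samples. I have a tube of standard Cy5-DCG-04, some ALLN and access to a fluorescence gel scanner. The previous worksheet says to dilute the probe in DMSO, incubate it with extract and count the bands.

Diluting only in DMSO leaves the probe's ethyl ester intact. That group helps it enter cells, which I don't need, and with so little target, most bands could be off-target labelling. I'll convert it to the acid just beforehand, giving it one hour in 10 mM NaOH and 10% DMSO. Then I'll label at 1 µM, at pH 5.5 with DTT. Since the improvement hasn't been quantified, my first gel will include both forms, each with an ALLN-pretreated control. I want the competed bands to survive while the others fade.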